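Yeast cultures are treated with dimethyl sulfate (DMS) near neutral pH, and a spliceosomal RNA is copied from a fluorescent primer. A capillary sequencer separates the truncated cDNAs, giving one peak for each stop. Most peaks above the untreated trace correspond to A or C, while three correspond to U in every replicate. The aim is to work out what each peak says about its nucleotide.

A DMS-dependent peak requires a base that is both accessible and reactive, whichever instrument detects it. Ordinary uridine barely reacts at this pH. Yet the label U comes from sequencing, which also reads pseudouridine as U, and pseudouridine appears more reactive. These peaks could therefore reflect modification, so masking them loses information and invoking folding is premature. Keep them in the profile. Because laboratories disagree about the link, test it: treat DMS-free RNA with the carbodiimide CMCT, strip ordinary G and U adducts at pH 10.4, and repeat the extension. Surviving peaks absent without CMCT indicate pseudouridine.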